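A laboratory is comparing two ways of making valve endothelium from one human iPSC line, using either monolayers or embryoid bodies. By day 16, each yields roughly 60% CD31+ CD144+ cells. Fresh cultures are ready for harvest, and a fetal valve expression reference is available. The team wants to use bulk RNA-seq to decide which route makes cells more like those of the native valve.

Each collected cell contributes RNA, and the CD31+ CD144+ gate admits both endocardial and vascular cells. Let their expression levels for a gene be E and V, with vascular fraction f. Assuming similar RNA content, the measurement is M ≈ (1 − f)E + fV.

If V = 10E, then M/E ≈ 1 + 9f. A hypothetical f of 0.1 gives 1.9, whereas 0.4 gives 4.6. Two routes making identical endocardial cells could thus look quite different.

Recovering E requires driving f toward zero, so exclude cells bearing the vascular marker CLDN5. The positive marker must also preserve valve cells. LEPR does, whereas NPR3 marks only the chamber portion of endocardium. The resulting gate is live singlets, then CD144+, then LEPR+ CLDN5−, bounded by fluorescence-minus-one controls. The CLDN5+ share estimates f for each batch.

This reasoning requires detectable CLDN5, so validate extracellular-epitope antibodies on unfixed cells, including vascular controls. Purity has not been established transcriptome-wide, so pilot both routes and check ADGRG6 enrichment and A2M depletion by qPCR. E can still include chamber endocardium, leaving valve identity to be judged against the reference.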